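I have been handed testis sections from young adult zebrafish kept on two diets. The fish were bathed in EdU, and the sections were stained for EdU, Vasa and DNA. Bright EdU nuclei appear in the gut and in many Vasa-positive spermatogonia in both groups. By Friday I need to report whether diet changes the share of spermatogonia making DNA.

I should score the EdU as planned. For each fish, I will calculate 100 × EdU-positive spermatogonia / all spermatogonia counted, then compare diets with fish as the replicates.

Is there any reason to distrust the label? In larvae at about 8–13 days, immersion can leave multiplying germ cells blank while the soma labels well, possibly because they incorporate the analog poorly. Labs differ on this, so anyone using EdU should check it in control germ cells known to be multiplying. If only the gut had labeled, I would turn to phospho-histone H3 staining, backed by germ cell counts.

But my spermatogonia are themselves labeled on both diets. The analog plainly reaches these cells and enters their DNA, so that check is already met and I need no extra stain.

What remains is ordinary care. I will code the slides, set one threshold and sample sections far enough apart to count each cell once. I will identify spermatogonia by morphology as well as Vasa, since spermatocytes also express it.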